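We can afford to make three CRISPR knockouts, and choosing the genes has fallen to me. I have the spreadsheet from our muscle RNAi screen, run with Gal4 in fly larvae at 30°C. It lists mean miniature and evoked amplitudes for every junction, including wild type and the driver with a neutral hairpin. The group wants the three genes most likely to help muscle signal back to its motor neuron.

The usual first move would be to shortlist lines whose quantal content differs from both controls. That could throw away our best genes. At this temperature, the driver alone can take over a third off quantal size, prompting about 50% more release. A knockdown that silences the returning signal could therefore land on the wild-type value.

I'll calculate evoked divided by miniature amplitude per junction and check our own driver offset, since the evidence is slim and doesn't cover RNAi. Then I'll express each line's quantal size and content relative to the driver control, as m and q. Lines with smaller quanta and q near 1/m are compensating. I want those falling well short of 1/m, including ones with unchanged m and release near wild type.

That list is provisional, because reduced baseline release could look similar, and heat plus weakened receptors can defeat compensation anyway. Before ordering knockouts, I'll retest at 25°C, verify knockdown, and confirm that a comparable receptor impairment is compensated there. The money goes to genes whose defects persist.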